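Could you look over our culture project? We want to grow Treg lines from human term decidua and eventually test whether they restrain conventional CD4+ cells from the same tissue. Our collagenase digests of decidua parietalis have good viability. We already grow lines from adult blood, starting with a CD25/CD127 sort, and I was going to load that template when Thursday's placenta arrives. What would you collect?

Save that template for blood, because it would leave CD127-expressing decidual Tregs out of your lines. Seed the cultures with CD25-high CD26-low cells. For responders, take the CD25-low/intermediate population, separated from the Tregs by a gap. Include its PD-1-bright cells, which are more likely effectors than another regulatory subset.

Not every lab sees the same advantage, so first compare how cleanly and completely each gate captures FOXP3/Helios double-positive cells in fixed spare digest. This sort only enriches Tregs and their suppression is unproven, so restain after expansion and test function directly.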